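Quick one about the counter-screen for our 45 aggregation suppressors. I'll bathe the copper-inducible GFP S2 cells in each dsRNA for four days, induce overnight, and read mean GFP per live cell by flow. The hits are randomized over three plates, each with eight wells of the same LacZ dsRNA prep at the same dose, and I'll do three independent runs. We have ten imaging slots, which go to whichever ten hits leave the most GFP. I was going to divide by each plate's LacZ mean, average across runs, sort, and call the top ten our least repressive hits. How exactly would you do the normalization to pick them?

What does dividing by LacZ rely on? Usually the control has to be neutral, so that a ratio of one means no effect. Could this prep nudge GFP up or down? It could. But every plate gets the same prep at the same dose. A shared bias would rescale all 45 hits together and leave the same ten on top.

Could plate differences scramble the list? Copper induction and cell density will vary. Eight control wells should estimate each plate's level well, though. Randomization and three independent runs further limit the damage. Would the plate median be a better denominator? I doubt it. Each plate holds only about fifteen selected hits, and many may really lower expression.

Does the readout fit the decision? A knockdown could reduce GFP through copper handling, transcription, translation or cell size. That matters for mechanism, but you are only asking which hits leave the most GFP. Gating on live cells keeps dead ones from dragging down the mean. Some knockdowns might raise GFP, and those still meet your rule. You are also filling a fixed number of slots, so no hit has to clear an absolute threshold.

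I am confident the normalization you proposed is suitable. Apply the same live singlet gates throughout a run, and take each well's mean GFP without gating on GFP positivity. Divide that by the average of the eight LacZ well means on its plate. Average each hit's three ratios with equal weight, then sort from highest to lowest. Tenth and eleventh place may differ only by noise, but then either is a reasonable use of a slot. Send the top ten for imaging and call them the least repressive of your 45.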